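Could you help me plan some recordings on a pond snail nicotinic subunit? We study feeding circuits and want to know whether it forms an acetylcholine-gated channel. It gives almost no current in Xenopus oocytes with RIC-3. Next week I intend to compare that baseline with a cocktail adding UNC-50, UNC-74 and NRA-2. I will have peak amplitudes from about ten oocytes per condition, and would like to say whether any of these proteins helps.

An oocyte's current comes from the receptors that it has translated, assembled and delivered to its surface. Each amplitude therefore reports the net effect of everything injected, and a blank cocktail cannot tell you what each ingredient would do separately.

For the worm receptor Brugia malayi ACR-16, adding NRA-2 to RIC-3 produces a weak response that shrinks or vanishes in larger helper mixtures. Whether your snail subunit behaves that way is open, so build the comparison in.

1. From one oocyte batch, prepare five groups with subunit and RIC-3. Add nothing, UNC-50, UNC-74, NRA-2, or all three. The cocktail deserves its place because some receptors need combinations, as the nematode levamisole receptor needs both UNC proteins with RIC-3.
2. Record all five on one day, alongside a proven related receptor.
3. Confirm the strongest condition in another batch.
4. If all five are silent while the control responds, try pairs, though they may fail too.

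Reject no protein on the cocktail result alone. Carry the best responding single addition forward unless the cocktail does at least as well.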